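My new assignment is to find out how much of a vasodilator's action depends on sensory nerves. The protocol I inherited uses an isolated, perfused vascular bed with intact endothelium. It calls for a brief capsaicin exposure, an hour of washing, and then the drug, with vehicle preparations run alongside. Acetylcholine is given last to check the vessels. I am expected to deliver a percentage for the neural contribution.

That percentage is meaningful only if capsaicin spares everything except nerves. Yet the CGRP it releases can silence endothelial nitric oxide (NO) synthesis, while prostanoids fill the gap in the acetylcholine response. This evidence comes from one laboratory's rat mesenteries, so I need to check our preparation. Washing longer may not help, because NO synthase expression later falls.

I will isolate NO in companion beds, before capsaicin and at dosing time. That means maintaining 10 µM indomethacin after a 15-minute lead-in, contracting with sodium-substituted 70 mM KCl, and giving 100 nM acetylcholine for one minute. If that response falls against vehicle while 300 nM SNAP still works normally, I have an endothelial treatment effect to report.

The drug needs testing under indomethacin at matched phenylephrine tone, with and without at least 45 minutes of 100 µM nitro-L-arginine. Vehicle relaxation minus capsaicin relaxation under both inhibitors estimates the neural component, though it misses nerves acting through NO. I will corroborate using 300 nM CGRP(8–37) without capsaicin. Until then, I can only write "capsaicin-sensitive" and name both explanations.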